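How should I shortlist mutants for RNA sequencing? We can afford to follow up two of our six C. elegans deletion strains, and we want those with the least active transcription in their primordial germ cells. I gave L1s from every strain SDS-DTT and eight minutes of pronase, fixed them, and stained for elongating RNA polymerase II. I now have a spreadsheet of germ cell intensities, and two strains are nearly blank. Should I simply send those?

Each intensity arises from two things: how much antigen a nucleus contains and how well antibody reaches it. Access depends on digestion, and even strains without known cuticle defects differ widely. Some open in 7 minutes, others take 15–30, and a rare one stays intact beyond that. Your shortlist could just be the two slowest to digest.

Look at the neighboring somatic nuclei first. If they are blank too, you have no evidence of germline silencing.

Before paying for sequencing, repeat the preparation with similar pellets and time every tube separately. Put 1–2 µL under the dissecting microscope every few minutes. When fragments and dustlike cells become more numerous, add 900 µL L-15 with fetal bovine serum to the 100 µL digest, then wash and fix. Leave unranked any unstained strain that was still whole at 30 minutes.

Rank the rest by germ cell intensity divided by nearest somatic intensity, averaged per worm, provided the deletions spare somatic signal. Digestion's effect on staining has not been systematically tested, so check ratios against recorded times within each strain.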